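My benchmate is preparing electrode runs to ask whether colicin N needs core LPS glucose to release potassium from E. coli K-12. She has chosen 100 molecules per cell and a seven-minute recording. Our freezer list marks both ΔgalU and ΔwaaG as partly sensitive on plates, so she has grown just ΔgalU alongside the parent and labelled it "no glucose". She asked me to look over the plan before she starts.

That label could lead her to dismiss a sugar that matters. GalU supplies UDP-glucose, while WaaG attaches the glucose. Despite their similar plate scores, ΔgalU releases potassium almost like wild type, plausibly because some receptor remains, whereas ΔwaaG stays flat in short runs. She should use ΔwaaG and the earlier transferase deletion ΔwaaF as negatives, confirming that each matches its untreated trace at her dose and duration. Plates can overstate or understate an efflux defect. ΔgalU belongs among the test strains, and its LPS needs examining before anyone calls it glucose-free.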